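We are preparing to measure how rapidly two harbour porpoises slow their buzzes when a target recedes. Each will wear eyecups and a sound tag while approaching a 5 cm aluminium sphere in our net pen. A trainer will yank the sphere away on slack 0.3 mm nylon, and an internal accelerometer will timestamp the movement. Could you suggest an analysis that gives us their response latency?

Settle time zero first, because it can change your answer twofold. On such a line, the accelerometer can respond about 100 ms before echo range reverses, and porpoises slow their clicks about 100 ms after reversal. The lead rests on slim evidence, so check it over 10–20 pulls. It may represent barely detectable tightening and rotation, or movement they already perceive.

Synchronise the devices, bandpass at 100–250 kHz, and stack click-aligned Hilbert envelopes. Keep V-shaped traces, where the sphere exceeds the roughly 1 m/s approach. Mark accelerometer onset, first echo change and apex.

Within 500 ms of the apex, score the share of click interval changes that are positive per 50 ms bin. Generate chance values from 1,000 random trial pairings, imposing one trial's buzz-start-to-apex delay on the other's buzz. Find the first bin beating chance in over 95% of comparisons, and report its delay from each mark.

If the lead is large, test slack take-up against no pull, and remove the cue or quote a range if it draws more responses. Otherwise, favour the apex and state the lead, unless the echo changes well beforehand, in which case time from that change.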